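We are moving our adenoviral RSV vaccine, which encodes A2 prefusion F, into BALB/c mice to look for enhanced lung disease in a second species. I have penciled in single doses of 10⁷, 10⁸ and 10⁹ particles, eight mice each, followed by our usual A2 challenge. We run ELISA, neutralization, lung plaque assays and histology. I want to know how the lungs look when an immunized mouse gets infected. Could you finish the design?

You need mice with both vaccine-induced antibodies and replicating lung virus, and this design may yield almost none. With a potent vector, nearly any animal that seroconverts can be protected against the matched strain. In cotton rats, even tenfold more A2 barely changes that and tends to add background alveolitis. What works there is a subgroup B challenge combined with borderline vaccination. Transfer to mice is uncertain, so check it in a pilot.

1. Confirm that RSV B Wash 18537 replicates measurably in your unvaccinated mice at an ordinary inoculum. The cotton rat schedule is 10⁵ pfu seven weeks after vaccination, with lungs collected five days later.

2. Titrate the vaccine downward in two- to threefold steps until roughly three quarters of mice seroconvert, and challenge these groups with the B strain. Take most care here, since slightly higher doses can cross-protect. The cotton rat window for Ad26 is only 2×10⁵ to 6×10⁵ particles, and yours may lie elsewhere.

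3. Divide the number of seropositive, infected mice you need by their fraction in the pilot. If you need twelve and a third qualify, use 36 plus spares.

4. Include mock-vaccinated, previously infected and formalin-inactivated vaccine controls. The last must show significantly more alveolitis than the other two. Keep a protective dose too, because protein vaccines have caused pathology without culturable virus.

5. Call a mouse seropositive if either antibody assay is positive before challenge. Compare seronegative infected, seropositive infected and seropositive protected mice separately with each control, since pooling can conceal a modest increase.

If you retain an A2 arm, add lung NS1 RT-qPCR normalized to beta-actin, with a cutoff at the mock-challenged geometric mean plus ten standard deviations. Check it against nasal titers and report it separately, as RNA does not establish infectious virus. Even clean mouse lungs cannot exclude risk in infants.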